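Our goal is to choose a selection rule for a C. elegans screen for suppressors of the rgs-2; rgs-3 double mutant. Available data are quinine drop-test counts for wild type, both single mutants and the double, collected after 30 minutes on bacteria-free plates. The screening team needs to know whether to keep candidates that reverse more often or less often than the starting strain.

We will set the rule only after testing all four genotypes at 10, 30, 45 and 60 minutes off food, using separate animals and buffer, 1 mM and 10 mM quinine. Single mutants may turn from defective to hypersensitive by 30 minutes while the double needs 45 to 60, so the existing counts could misdirect selection. Because these timings are provisional, we will plot mutant minus time-matched wild-type responses and extend rising curves. We will then choose a dose and wait where the double's difference is stable, confirm it with fresh animals, and keep candidates that move toward wild type.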